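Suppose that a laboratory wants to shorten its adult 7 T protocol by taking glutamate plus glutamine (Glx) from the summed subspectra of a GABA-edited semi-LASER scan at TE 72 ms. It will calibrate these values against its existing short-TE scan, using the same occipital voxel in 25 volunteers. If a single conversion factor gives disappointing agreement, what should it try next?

The shortcut assumes that two methods differ only in scale. When one measures a depleted signal amid overlapping peaks, it probably also makes errors peculiar to each sample, which no common factor removes. If long-TE Glx behaves this way here, a more elaborate calibration could improve the averages while still misplacing individuals.

With HERMES at 3 T, summed Glx can be more variable between adults than GABA-difference Glx and can depend on linewidth. Neither reliably retains the short-TE PRESS ranking. Laboratories report mixed results, and better peak separation at 7 T may change matters.

The next step is therefore to test ranking. For both sum and difference estimates, calculate the coefficient of variation, the linewidth correlation and the consistency intraclass correlation with the short-TE values. Unless consistency exceeds about 0.75, stop recalibrating and keep the short-TE scan as the primary measure.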